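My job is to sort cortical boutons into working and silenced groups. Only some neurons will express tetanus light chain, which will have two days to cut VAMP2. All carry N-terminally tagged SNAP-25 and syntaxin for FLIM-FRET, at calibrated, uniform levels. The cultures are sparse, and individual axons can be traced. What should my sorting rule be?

Variable probe expression would be the obvious concern, but ours is uniform.

What bothers me is judging a finished function from one of its preliminaries. A preliminary can look fine when the next step is impossible. Arabidopsis chromosomes can appear intact in the first meiotic division and still fragment in the second. If I call every hotspot a working bouton, I'll be mistaking proximity for fusion and putting silenced terminals in the wrong group.

After VAMP2 cleavage, SNAP-25 and syntaxin remain about 12% bound in boutons, probably as binary complexes promoted by the active zone. It's the post-fusion complexes, and hence the shaft signal, that nearly vanish. So I'll classify each axon by a shaft segment without docked vesicles, setting the cutoff from untreated and fully treated cultures. A near-background shaft will mark its boutons as silenced, even if they stand out. I'll verify those calls by staining for intact VAMP2.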